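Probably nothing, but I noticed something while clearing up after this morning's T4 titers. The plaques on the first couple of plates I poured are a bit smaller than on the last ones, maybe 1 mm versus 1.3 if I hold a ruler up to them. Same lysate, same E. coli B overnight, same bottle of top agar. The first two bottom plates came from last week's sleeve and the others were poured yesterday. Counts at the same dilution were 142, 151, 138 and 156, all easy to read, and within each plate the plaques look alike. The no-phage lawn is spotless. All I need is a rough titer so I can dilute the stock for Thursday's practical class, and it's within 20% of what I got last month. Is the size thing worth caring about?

No, it isn't worth worrying about, and your titer is fine to use. Your counts average 147, and chance alone gives a scatter of about 12 plaques at that level, so the four plates agree as well as you could ask.

The likeliest explanation is that last week's plates had dried a little. Drier bottom agar draws water from the overlay, which slows phage diffusion and makes the plaques slightly smaller. With matching counts, uniform plaques on each plate and a clean control lawn, there is nothing to repeat.

For Thursday, I would do the following:

- Calculate the titer from all four plates, dividing 147 by the volume plated in ml and multiplying by the dilution factor.
- Aim for about 100 plaques on the students' countable plate, which means roughly 1,000 PFU/ml in the final tube if they plate 0.1 ml.
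- Dilute the stock in SM or your usual phage buffer on the day or the day before, and keep it at 4 °C, since very dilute phage keeps less well than the lysate.

Either batch of plates will do for the class. Keep them bagged in the fridge and let them warm up beforehand, so the top agar doesn't set in lumps while the students are pouring.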